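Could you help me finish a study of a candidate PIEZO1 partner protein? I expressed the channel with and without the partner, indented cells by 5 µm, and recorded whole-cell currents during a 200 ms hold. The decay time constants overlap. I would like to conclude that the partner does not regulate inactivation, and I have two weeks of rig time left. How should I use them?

Your traces arise from a push that weakens as the cell relaxes around the motionless probe. Their decay probably combines inactivation with simple closure as force disappears, so your partner could strongly impair inactivation unnoticed.

Spend the fortnight on cell-attached pressure clamp of both groups, in high-potassium bath at −60 mV. Step suction for 500 ms in 5 mmHg increments towards −80 mmHg, with full recovery and one second at +5 mmHg beforehand. Fit Boltzmann curves to the peaks, choose three nearly saturating pressures, and average the peak-to-end current ratio. A fall from around 5 towards 2 indicates impairment.

Next, divide a −60 mmHg peak taken directly after 500 ms at −20 mmHg by a rested peak. Inactivated channels resist reopening, which distinguishes inactivation from patch adaptation.

Only agreement between groups on both tests supports your conclusion, and then for stretch. The masking is not seen consistently everywhere, so check whether suction and indentation agree in your cells. Meanwhile, say only that poke-evoked decay was not detectably changed.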